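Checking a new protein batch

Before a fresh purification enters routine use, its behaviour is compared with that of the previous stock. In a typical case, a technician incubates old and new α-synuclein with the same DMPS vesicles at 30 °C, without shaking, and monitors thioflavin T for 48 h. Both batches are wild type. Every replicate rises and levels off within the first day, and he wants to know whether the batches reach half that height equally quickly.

Runs of 400 h or more are needed when a comparison includes slow variants, such as G51D or E46K, which can overtake wild type after long flat stretches. Here both batches are wild type, and the rise of interest is fully recorded, so the standard comparison applies. Subtract each well's baseline, divide by its plateau height, and interpolate the time at which it crosses 0.5. Average these times for each batch. Accept the new batch on this test if the difference, including its uncertainty, falls within the laboratory's usual tolerance.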